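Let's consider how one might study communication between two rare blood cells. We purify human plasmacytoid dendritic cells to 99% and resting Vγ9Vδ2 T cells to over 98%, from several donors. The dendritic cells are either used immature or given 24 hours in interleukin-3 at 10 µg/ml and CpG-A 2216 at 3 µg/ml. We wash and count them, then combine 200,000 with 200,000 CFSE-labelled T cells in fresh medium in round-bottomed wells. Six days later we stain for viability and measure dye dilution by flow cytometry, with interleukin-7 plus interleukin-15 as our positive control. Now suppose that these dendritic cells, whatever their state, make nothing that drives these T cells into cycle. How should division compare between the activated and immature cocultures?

Let's draw the two wells and ask what else could make a T cell divide once we have ruled out anything the dendritic cells make. The first candidate is carryover, because only the activated cells have seen interleukin-3 and CpG-A.

The interleukin-3 concentration is very high, so we should put numbers on it. If each wash leaves roughly one or two percent of the liquid, two washes bring 10 µg/ml down to a few nanograms per millilitre, and fresh medium dilutes it further. That might still matter to a cell rich in the receptor, but resting Vγ9Vδ2 cells have little or none. They normally enter cycle through phosphoantigen recognition supported by interleukin-2 or interleukin-15, or through strong stimulation by that cytokine family. CpG-A forms aggregates and may travel with the washed cells, but its effects on these T cells run essentially through TLR9-bearing accessory cells. Here those are the dendritic cells, whose products we have already supposed to be ineffective. We would need the residue to act as a direct mitogen, and neither reagent is a plausible one.

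Next we consider the impurities. Up to two percent of the T cell preparation could be other cells, and if we paired different donors, stray αβ T cells could respond to alloantigen. Only a small fraction of that two percent would be alloreactive, although six days of expansion could produce a small CFSE-low tail. That would not move the main population, and pairing cells from the same donor or gating on Vδ2 removes the ambiguity.

So we expect division to be low and essentially the same in the activated and immature cocultures. Most live Vγ9Vδ2 cells should remain in a single bright CFSE peak in both, while interleukin-7 plus interleukin-15 should give clear dye dilution, showing that the cells were able to divide.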